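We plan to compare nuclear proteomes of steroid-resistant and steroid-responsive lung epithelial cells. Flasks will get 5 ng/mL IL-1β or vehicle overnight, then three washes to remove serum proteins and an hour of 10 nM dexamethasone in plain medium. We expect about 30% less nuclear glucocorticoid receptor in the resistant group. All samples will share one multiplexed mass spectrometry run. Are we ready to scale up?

**Best answer:** Drift between runs isn't a concern, as everything is measured together.

But you are labelling samples by a state induced earlier, then withdrawing the inducer before harvest. Taking all night to develop doesn't make a state durable, so the label may be wrong by collection time.

Your washes strip out IL-1β along with the serum. Nuclear receptor will probably be near normal, and you could attribute other cytokine-driven protein changes to a receptor deficit that these samples lack.

That 30% deficit appears only when overnight IL-1β continues through the steroid hour. Neither exposure suffices alone, and the mechanism is unknown. Keep the washes, but give the pretreated flasks 5 ng/mL IL-1β in their dexamethasone medium. Since the figure comes from one line, blot nuclear fractions from a small pilot first, and scale up once they show a drop towards 70% of the steroid-only signal.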